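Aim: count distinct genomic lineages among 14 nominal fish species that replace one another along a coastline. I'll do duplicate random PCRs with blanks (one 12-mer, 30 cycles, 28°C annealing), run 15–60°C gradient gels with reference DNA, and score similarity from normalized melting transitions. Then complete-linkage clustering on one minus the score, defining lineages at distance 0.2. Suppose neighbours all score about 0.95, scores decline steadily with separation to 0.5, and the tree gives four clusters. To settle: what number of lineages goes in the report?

Let's draw the 14 species in coastal order and write the distances between them. Every neighbouring pair is about 0.05 apart, and distance grows steadily to 0.5. If there were distinct lineages, we would hope to see a jump where one gives way to the next, but we have none.

So where do four clusters come from? Complete linkage joins groups only while their most distant members stay within our cutoff. A chain spanning 0.5 cannot fit inside 0.2, so the algorithm must cut it, even if it is perfectly smooth. At each boundary we separate neighbours scoring 0.95, while keeping together pairs that may score as low as 0.8. Tiny measurement differences decide where the cuts fall, and the cutoff decides how many there are. That is enough to explain the whole result, and agreeing duplicates wouldn't rescue it.

Could the assay be hiding real breaks? Random PCR melting profiles sample little of the genome and measure sequence differences indirectly, so it could miss narrow or recent barriers. That keeps us from declaring one biological species, but gives no support to four.

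We should report that no distinct lineages were resolved: the 14 nominal species form one continuous gradient in this assay, consistent with a cline or isolation by distance. We show similarity against coastal separation and describe the four clusters, if at all, as products of the cutoff. Testing for real boundaries would take multilocus genotypes from several fish per site across the contact zones.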